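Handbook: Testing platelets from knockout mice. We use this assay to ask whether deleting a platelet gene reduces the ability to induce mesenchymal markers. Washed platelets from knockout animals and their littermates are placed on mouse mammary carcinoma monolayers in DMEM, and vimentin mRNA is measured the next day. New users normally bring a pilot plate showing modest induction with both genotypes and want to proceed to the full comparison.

1. Titrate EGTA with wild-type platelets first, adding it immediately before them. Calcium in the medium can depress induction, probably through premature platelet activation, leaving little signal for a knockout to reduce.
2. Cover 0, 1, 1.5, 2, 2.5 and 3.5 mM. Close spacing matters because the likely optimum sits near DMEM's 1.8 mM calcium, and induction can collapse beyond 3 mM. For 2 mM in a final 250 µL, use 5 µL of 100 mM stock.
3. At every dose, compare buffer, platelets at 2 × 10⁷/mL and TGF-β at 20 ng/mL. These controls expose effects of chelation on the carcinoma cells themselves.
4. Rinse and extract RNA at 18–20 hours, since vimentin rises slowly.
5. Adopt the dose with the greatest platelet effect that spares attachment, resting expression and TGF-β responsiveness. Support for 2 mM is limited, so let your plate decide.
6. Use that dose for both genotypes to keep them comparable. If the gene affects calcium-dependent aggregation, remember that chelation may confound the comparison.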